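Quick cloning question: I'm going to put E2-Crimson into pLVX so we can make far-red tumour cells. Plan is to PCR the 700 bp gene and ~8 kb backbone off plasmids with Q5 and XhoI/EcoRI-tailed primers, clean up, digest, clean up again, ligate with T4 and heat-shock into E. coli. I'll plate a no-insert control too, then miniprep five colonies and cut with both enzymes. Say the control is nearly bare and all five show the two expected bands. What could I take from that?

The first thing I'd consider is template carry-over, since you have no DpnI step and intact plasmid transforms very well. Your nearly bare control shows that surviving pLVX template and self-ligated backbone contribute little. It doesn't test the E2-Crimson donor plasmid, which comes in with the insert and could give colonies if it shares the resistance marker. However, that plasmid would only fool your digest if it also released fragments of about 8 kb and 700 bp, which is unlikely and easy to check on its map.

The other consideration is what PCR and growth might change. Q5 errors should affect only a small minority of clones, even across 8 kb, although a digest won't reveal them. Recombination between the LTRs would remove a large piece of the vector, so your full-sized backbone band argues against that.

You could take it that the cloning worked and that all five very likely carry E2-Crimson in pLVX, with the orientation set by the two different ends. Send one or two for whole-plasmid sequencing, since the backbone was amplified too, and keep them in a strain such as Stbl3. Then go ahead with packaging and check the transduced cells for far-red fluorescence.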